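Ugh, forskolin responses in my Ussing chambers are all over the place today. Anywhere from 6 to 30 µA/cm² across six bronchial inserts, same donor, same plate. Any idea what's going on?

With the same donor and plate, my first guess is differences between the inserts, either from mounting damage or uneven differentiation. Compare each response with its starting resistance and baseline current. If the weak responders have low resistance or unstable baselines, suspect a damaged edge or poor seal, and check the seating and O-rings.

If resistances are similar, look at any other drug responses. When amiloride, forskolin and ATP responses are all small, the culture is the likely cause, particularly in outer wells that dry out faster. If only forskolin is weak or slow, suspect delivery. Check that the gas lifts bubble evenly and add a second dose. A further rise means the first wasn't saturating, and 10 µM normally should be. Finish with 10 to 20 µM apical CFTRinh-172 to see whether the spread really is CFTR current.

Also check whether the odd values belong to particular chambers. Bubbles in bridges, drifting electrodes or incorrect fluid resistance compensation can all distort the current. Swapping a high and a low responder will show whether the problem follows the insert.

Next time, rinse off mucus the day before, measure resistance before and after mounting, zero with a blank insert, and equilibrate for 15 to 20 minutes at 37 °C. Add amiloride before forskolin so that differing sodium transport contributes less scatter.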